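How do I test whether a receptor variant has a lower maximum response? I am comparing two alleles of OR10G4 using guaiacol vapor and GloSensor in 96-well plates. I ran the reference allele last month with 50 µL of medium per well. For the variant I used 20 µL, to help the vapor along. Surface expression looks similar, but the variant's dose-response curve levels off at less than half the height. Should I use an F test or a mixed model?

Neither test can answer this yet, because allele and medium volume changed together. Going from 50 to 20 µL can by itself cut a peak to around a third, enough to explain your whole difference. The vapor has less distance to travel, but the cells may be stressed or short of substrate.

Rerun both alleles on the same plate, with 50 µL in all wells and identical loading. Give each allele its own unstimulated wells, subtract their signal at each time point, and take the peak difference at every dose. Fit the curves separately for at least three independent experiments, then compare the fitted maxima, paired by experiment.

Please don't rescue the old data by multiplying by three. That factor is approximate and has not been established across receptors or setups. Fold change is no remedy either, because a faint baseline inflates it.

To see how much volume matters in your hands, run the reference allele at 20, 30, 40 and 50 µL. Add forskolin directly to parallel wells at an identical final concentration. If that signal also drops in the shallower wells, suspect the cells or reporter.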